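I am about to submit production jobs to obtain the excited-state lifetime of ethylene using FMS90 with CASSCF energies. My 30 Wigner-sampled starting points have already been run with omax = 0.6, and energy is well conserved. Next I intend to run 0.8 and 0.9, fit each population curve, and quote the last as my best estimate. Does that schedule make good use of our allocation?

Spend the allocation on 0.4 and 0.5 instead, keeping those 30 starting points. Increasing omax is no route to convergence. Although it loosens the limit on how much a back-propagated child may overlap the existing basis, it also raises the overlap that child needs with its parent when spawned. By 0.9, valuable spawns can fail, lengthening the lifetime while energy conservation still looks excellent. Quote the lifetime from the empirical 0.4–0.6 range. If those three curves disagree, count the accepted spawns and find out which overlap test refuses the rest.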